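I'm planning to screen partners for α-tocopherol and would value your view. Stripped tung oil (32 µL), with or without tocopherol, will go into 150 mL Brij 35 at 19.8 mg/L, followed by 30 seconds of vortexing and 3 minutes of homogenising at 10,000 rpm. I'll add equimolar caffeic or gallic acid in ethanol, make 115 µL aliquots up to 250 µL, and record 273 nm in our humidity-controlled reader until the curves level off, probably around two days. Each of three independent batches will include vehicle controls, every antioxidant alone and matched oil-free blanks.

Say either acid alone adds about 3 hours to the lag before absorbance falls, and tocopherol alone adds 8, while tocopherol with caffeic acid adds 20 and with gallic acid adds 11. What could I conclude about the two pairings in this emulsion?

With so little Brij 35, droplets could merge over two days, changing both interfacial area and scattering, which oil-free blanks would not correct. However, the oil is only about 0.01% of each well, which limits collisions, and the paired treatments share the same emulsion and ethanol. To create your result, physical changes would have to delay the absorbance fall by nine hours specifically when caffeic acid and tocopherol are together. That is unlikely at antioxidant doses, and gradual scattering drift would poorly mimic a lag followed by triene loss.

The other question is whether lag extensions should simply add. A curved dose response could produce some excess without any interaction, but it would have to be steep to turn 11 hours into 20. Gallic acid gives the same extension alone and no excess in combination, which argues against that explanation.

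You could conclude that tocopherol and caffeic acid are synergistic in this emulsion at this ratio, giving 20 hours against an expected 11, or about 1.8 times the additive protection. Tocopherol and gallic acid are additive, giving exactly the expected 11 hours. Caffeic acid is the partner to pursue, although these lags alone do not establish that it regenerates tocopherol.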